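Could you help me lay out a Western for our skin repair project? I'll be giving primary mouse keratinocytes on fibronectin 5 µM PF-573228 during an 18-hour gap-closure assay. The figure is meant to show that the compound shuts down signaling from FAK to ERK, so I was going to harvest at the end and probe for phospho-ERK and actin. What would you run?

Design it so that you could also interpret an increase. At 10 µM, this compound pushes phospho-ERK above baseline in subconfluent Caco-2 cells in serum. Other labs see falls or no change in some systems, so your keratinocytes need their own check.

Harvest at one hour and 18 hours, each with a vehicle partner, keeping your assay's dose, density and medium. Run FAK-pY397, total FAK, phospho-ERK and total ERK. Let pY397 tell you whether FAK is inhibited, since ERK alone cannot. Write the figure's claim once you have ERK's direction at both times.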